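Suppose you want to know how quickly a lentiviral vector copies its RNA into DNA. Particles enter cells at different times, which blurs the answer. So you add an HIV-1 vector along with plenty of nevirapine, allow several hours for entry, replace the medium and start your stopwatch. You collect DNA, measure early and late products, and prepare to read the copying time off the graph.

What catches a kineticist's eye is that the stopwatch starts at a medium change after a long, heavy dose. You know when the liquid was replaced. You have yet to learn when the enzyme resumed.

Expect a flat or gently rising curve, especially for late products. Ten micromolar is about a hundred times the half-inhibitory concentration, so leaving one percent behind would halve the rate. Waiting particles also decay, though decay alone does not seem to explain the shortfall. We have little evidence and no settled cause, and gentler treatments may recover faster.

How do you find out? Run three cultures: never treated, temporarily treated and always treated. Change the medium in each. Sample then, every hour and much later, and plot everything against one untreated reference. Ask whether the released culture promptly leaves the always-treated one behind, and whether it climbs as steeply as the untreated culture first did. If it does, keep your stopwatch. If it does not, adjust the washing, dose and duration, and check again.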